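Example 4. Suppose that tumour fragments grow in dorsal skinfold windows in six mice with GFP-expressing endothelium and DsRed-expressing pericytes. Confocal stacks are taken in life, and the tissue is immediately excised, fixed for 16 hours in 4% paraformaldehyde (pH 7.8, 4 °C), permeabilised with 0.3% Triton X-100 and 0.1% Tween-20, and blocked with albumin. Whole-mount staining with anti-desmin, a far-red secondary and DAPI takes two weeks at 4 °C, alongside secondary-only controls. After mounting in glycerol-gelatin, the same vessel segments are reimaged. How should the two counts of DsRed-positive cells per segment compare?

If the counts ended up disagreeing despite clean secondary-only controls, I would first look at whether the reporters survived processing, since those controls test antibody background and would look fine even if DsRed had faded. To change the count, though, the signal would have to fall far enough for whole cell bodies to merge into the background. GFP and DsRed hold their chromophores inside stable protein barrels, and both generally tolerate cold paraformaldehyde at slightly alkaline pH. Crosslinking retains them during mild detergent treatment, and two weeks in the cold and dark should cost little more. There is no alcohol dehydration or solvent clearing here. Some dimming is likely, but losing many previously clear cells is not.

The mountant is another step those controls would not vouch for. Glycerol-gelatin is melted before use, and some formulations contain phenol, which can harm fluorescence. It would take substantial quenching to erase these cells, and brief warming in an aqueous medium is unlikely to do that. Use a phenol-free preparation, only just molten. A general loss would also be obvious, because you have the live images of the same cells for comparison.

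Finally, excised vessels lose pressure and the tissue can distort, so a fixed length of vessel might not contain the same cells. Defining segments by their branch points in the GFP channel largely removes this problem. Immediate fixation leaves essentially no time for pericytes to migrate or divide.

I would expect the two counts to agree closely, with essentially the same DsRed-positive cells in the same positions along each segment. Occasional differences will come from dim or deep cells, or from touching cells that DAPI resolves into two. Count DsRed cell bodies by the same rule in both stacks, and treat desmin as a separate check of identity.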